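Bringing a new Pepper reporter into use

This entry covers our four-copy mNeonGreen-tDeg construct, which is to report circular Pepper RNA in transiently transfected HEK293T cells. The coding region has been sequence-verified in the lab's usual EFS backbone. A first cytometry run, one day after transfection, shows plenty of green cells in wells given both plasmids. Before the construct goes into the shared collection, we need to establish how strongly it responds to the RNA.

A tDeg reporter is dark without Pepper only while the cell destroys it about as fast as it is made. Even EFS, though weaker than full CMV, can apparently exceed that capacity, so green cells alone do not demonstrate a response.

1. Set expression first, because it largely determines contrast. Build a UbC version as the default and a miniCMV version for comparison. Expect UbC to make about three times as much transcript as miniCMV, and EFS over ten times as much.

2. Transfect each with and without Pepper, and read at the time you will use in experiments. Keep aptamer expression comparable so that differences reflect the reporter's promoter.

3. Calculate activation as mean fluorescence with Pepper divided by mean fluorescence without. State whether autofluorescence was subtracted, because subtraction increases the value.

4. Choose the highest ratio with a nearly dark control and usable signal. Expect around tenfold for UbC and sixfold for miniCMV, where low expression limits signal. EFS tends to give two green populations about twofold apart. Using less EFS plasmid may help, but needs testing.

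5. Verify degradation against an untagged reporter with the same promoter. A working degron should remove about nine tenths of the fluorescence, and the proteasome inhibitor MG132 should restore some. If a correct construct glows alone, compare transcripts by qRT-PCR and use a weaker promoter.

6. If signal is insufficient, brighten each molecule, since making more molecules risks background. Under miniCMV, a twelve-unit split-GFP design can roughly triple the contrast of four tandem proteins.

7. For nuclear targets, add an N-terminal nuclear localization signal, which improves detection while preserving switching.

The evidence for these ratios is narrow, and overload is inferred rather than directly measured. Repeat the comparison for single fluorescent proteins, later readouts, other cells or stable lines. The ranking does not cover reporters that stay dark without degradation.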